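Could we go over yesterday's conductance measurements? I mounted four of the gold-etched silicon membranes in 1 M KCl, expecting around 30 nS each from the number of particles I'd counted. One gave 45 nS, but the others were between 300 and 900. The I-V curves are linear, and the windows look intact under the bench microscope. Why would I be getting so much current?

Most likely the three high chips have an extra current path. In a membrane around 15 nm thick, one 40 to 100 nm hole gives 300 to 900 nS, with a linear I-V and nothing visible optically. Your 45 nS chip is reasonable.

- Etch defects are my first suspect, including slits from wandering gold, holes from clumps and hairline cracks. On thin silicon over oxide, excess peroxide can keep gold cutting sideways, even in HF-rich baths. If you find slits, try about 20 mM peroxide, keeping the HF concentrated. For the other defects, shorten the etch, dilute the colloid and dry gently.
- Seals may leak, so replace the gaskets and keep chip edges dry.
- Pores may be wider or more numerous than assumed, so measure and recount them.

First remount one high chip, then test an unetched blank, which should read well below 1 nS. A changed reading or conducting blank suggests sealing. Otherwise, rinse off the salt and compare the high and 45 nS windows by SEM.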